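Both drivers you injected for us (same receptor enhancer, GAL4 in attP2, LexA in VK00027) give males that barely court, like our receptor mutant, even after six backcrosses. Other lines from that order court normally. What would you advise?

I'd suspect the enhancer fragment itself, since the phenotype follows it across two activators and two landing sites and survives backcrossing. The main possibilities, likeliest first, are these:

- The extra enhancer copy may itself disrupt courtship, perhaps by competing for transcription factors or producing an interfering transcript, though the mechanism is uncertain. Check the map for included promoter or exon sequence, and try a trimmed or shifted fragment.
- Strong GAL4 or LexA expression may be harming the neurons, particularly with p65 or VP16 domains. A weaker activator should help.
- Homozygous insertions can affect behaviour, so use heterozygotes if you aren't already.

First compare heterozygous and homozygous driver-only males with empty-vector controls at the same sites, matching eye colour and making sure none are yellow, since both affect courtship. Then measure receptor mRNA in heads, or by in situ if the cells are few, and check the neurons with a reporter. Reduced transcript in healthy cells points to interference, though normal levels don't exclude it. Missing or abnormal cells point to toxicity. Rescue by tub-GAL80 would also implicate the activator, provided your GAL4 has its native activation domain.

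Hold off on courtship experiments with these drivers, including intersections, unless heterozygotes behave normally. They could exaggerate a knockdown or hide a courtship rescue even while restoring other phenotypes. Reinjecting the same construct elsewhere is unlikely to help. For rescue and knockdown, use a driver from an unrelated locus, confirming that it covers the receptor neurons and is harmless alone. My fallback would be a T2A-GAL4 or T2A-LexA knock-in just before the receptor's stop codon, checked for normal courtship before use.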